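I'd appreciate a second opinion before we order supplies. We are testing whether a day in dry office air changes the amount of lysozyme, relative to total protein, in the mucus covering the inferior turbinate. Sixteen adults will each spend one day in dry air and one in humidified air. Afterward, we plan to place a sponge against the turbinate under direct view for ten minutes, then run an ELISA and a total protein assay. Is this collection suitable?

Use the sponges as you have planned. Direct placement becomes misleading when the target is Bowman's gland secretion, because olfactory mucosa lies in patches deep in the cleft and a sponge there probably gathers mostly respiratory mucus. That is when a small head-down saline lavage is preferable. Your site is the inferior turbinate, an accessible surface with respiratory lining, so the mucus your sponge touches is the mucus you want.

1. Randomize the order of the two conditions, and sample at the same time of day.
2. Keep the sponge type, side, position, and ten-minute contact time constant.
3. Spin out the fluid, note any visible blood, freeze it promptly, and store it at −80°C.
4. Confirm that a known amount of lysozyme is recovered from your sponge material, and find the ELISA's working range with a dilution series.
5. Divide lysozyme concentration by total protein concentration, and compare each person's two ratios.

Report both concentrations alongside the ratio, so readers can see which one changed.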